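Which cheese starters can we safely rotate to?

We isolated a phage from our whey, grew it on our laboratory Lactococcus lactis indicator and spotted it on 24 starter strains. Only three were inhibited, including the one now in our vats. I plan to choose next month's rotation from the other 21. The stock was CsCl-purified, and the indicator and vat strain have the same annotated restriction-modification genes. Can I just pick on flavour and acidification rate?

Your tested particles came from the indicator, but those in your factory come from the vat strain. The last host can change a phage's spot range severalfold, so three sensitive starters could become half the panel or more. This can happen with an unchanged genome, after CsCl purification and despite matching restriction-modification annotations. Methylation is a suspected cause, but the evidence is limited, so measure the effect in your strains.

Grow the plaque-purified phage separately on the indicator, the vat strain and any other starter that supports it. Spot the stocks on all 24 strains together, at equal titre and in triplicate, recording clear, turbid and absent zones.

For each positive, plate dilutions, because concentrated spots can clear without replication. Divide the titre on that starter by the same stock's titre on the indicator to get its efficiency of plating.

Shortlist starters that resist every stock, especially the one grown on the strain they will follow. Those lacking the receptor should stay resistant. Then choose on flavour and acidification.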